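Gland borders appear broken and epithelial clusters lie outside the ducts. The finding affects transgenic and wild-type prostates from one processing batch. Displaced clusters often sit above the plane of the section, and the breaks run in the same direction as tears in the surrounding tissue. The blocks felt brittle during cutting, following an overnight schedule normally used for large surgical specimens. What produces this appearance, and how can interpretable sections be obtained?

This is almost certainly sectioning artifact from overprocessing. The long schedule overdehydrates and hardens tiny prostates, so the blade shatters glands and drags fragments outside them, mimicking invasion.

For existing blocks, face gently, soak on wet ice for 15 to 30 minutes, and cut slowly at 4 µm with a fresh blade. Collect the first few sections, resoak as needed, and float briefly at about 40°C. If they still crumble, try a glycerol or commercial softener soak.

For future batches, use a biopsy schedule of roughly 15 to 30 minutes per station, with wax no hotter than 60°C.

Accept invasion only where it lies in the section plane and persists on adjacent levels, ideally with a stromal reaction. Smooth muscle actin staining helps with doubtful foci. If your line is MYC-driven, also check those for basal cell loss with keratin 5 or p63, since pre-invasive lesions can lose their muscle too.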